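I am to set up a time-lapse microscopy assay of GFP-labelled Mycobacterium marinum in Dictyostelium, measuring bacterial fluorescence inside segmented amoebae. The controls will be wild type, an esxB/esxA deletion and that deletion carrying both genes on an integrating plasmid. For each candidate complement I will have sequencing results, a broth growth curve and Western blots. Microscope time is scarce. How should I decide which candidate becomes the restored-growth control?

My first instinct is to save microscope time by imaging only clones with an EsxA band. That could cost me a working control. An integrated complement can grow about as well as wild type in amoebae while its broth cultures show no EsxA, even on a blot that readily detects the wild-type protein. Nobody knows how often this happens, so I need an infection to judge my own clones.

First I will confirm genotype, insert sequence and normal broth growth. Every clone that passes stays in the freezer, whatever its bands look like.

Next I will blot lysates and culture filtrates for EsxA and EsxB beside wild type and the deletion parent, including long exposures. Faint EsxB may appear in the lysate, although that is only indirect evidence of EsxA. These results get their own entry, separate from growth.

The deciding step is to infect amoebae with the candidate, wild type and deletion parent in the same session, at similar starting loads. Free bacteria fluoresce too, so I will wash them off and suppress their growth with 5 µg/mL streptomycin and 5 U/mL penicillin. Following GFP for 72 hours at 25°C works in a plate reader, which would spare the microscope. I will compare fold changes across independent experiments, then check that the three strains rank the same way in my images.

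If a candidate grows at an intermediate or mutant-like level, low expression could be responsible. I will recheck the construct and examine the envelope lipid PDIM by thin-layer chromatography. Hemolysis cannot replace this, since PDIM loss leaves it about normal while giving intermediate growth in amoebae. If both checks pass, I will try another clone or construct.

Any claim about normal secretion or membrane damage will need its own measurement. For the growth control, I will take a clone that reproducibly outgrows the deletion and approaches wild type, with or without a band.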